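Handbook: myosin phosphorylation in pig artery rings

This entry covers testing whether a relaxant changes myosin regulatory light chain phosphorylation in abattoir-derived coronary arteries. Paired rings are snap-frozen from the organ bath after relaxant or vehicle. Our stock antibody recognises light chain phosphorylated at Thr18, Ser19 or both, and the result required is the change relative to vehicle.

1. Digest extracts, preserving the epitope and keeping both sites together. Blotting alone can miss a response, because chains dropping from two phosphates to one still bind.
2. Add equal heavy standards for each form to every digest, since recovery and ionisation differ between forms.
3. Capture with the stock antibody and acquire mass spectra, which separate the forms by 79.97 Da.
4. Divide each treated endogenous/standard ratio by the control's, then by the total light chain fold change to correct for abundance.
5. Report both forms, because they can move oppositely.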